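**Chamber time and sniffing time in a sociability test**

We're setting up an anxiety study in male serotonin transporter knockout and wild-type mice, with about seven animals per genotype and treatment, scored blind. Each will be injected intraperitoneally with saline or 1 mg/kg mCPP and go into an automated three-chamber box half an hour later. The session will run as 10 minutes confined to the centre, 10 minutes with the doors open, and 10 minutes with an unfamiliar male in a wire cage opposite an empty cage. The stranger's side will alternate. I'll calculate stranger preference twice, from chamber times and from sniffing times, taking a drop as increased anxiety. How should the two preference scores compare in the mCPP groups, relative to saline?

Let's start with what each score counts. Chamber time includes everything a mouse does on the stranger's side, while sniffing time counts only investigation of the cage. Mice mostly go to that side to investigate, so the two normally move together, although chamber time is diluted by wandering, grooming and resting.

Could mCPP pull them apart by changing movement? It can suppress locomotion, and serotonin transporter knockouts already tend to be less active. A mouse that settled beside the stranger could earn a high chamber score with hardly any sniffing, and one that stayed in the centre could look avoidant. But we'd need enough suppression that animals stopped sampling both sides. Marked slowing in mice generally takes several mg/kg, and we're giving 1 mg/kg and scoring 50 to 60 minutes later. Modest slowing reduces visits to both cages, which largely cancels if we calculate preference as stranger time divided by stranger plus empty time. We can also check entries during the ten minutes with the doors open, before any stranger is present. So movement is unlikely to drive the result.

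We might also wonder whether sniffing too little would make its ratio unstable. That matters when a mouse investigates for only a few seconds, whereas a mobile mouse given ten minutes should accumulate tens of seconds or more. Keeping the raw times beside the ratios will expose any exception.

We should therefore expect the two scores to agree in direction. Where mCPP increases anxiety, both should fall relative to saline, with sniffing probably showing it more clearly, and where a genotype responds weakly, both should stay near its saline values. Their sizes needn't match, since sniffing preference usually starts higher. We can run the plan as written and read a joint fall, with entries preserved, as reduced social approach consistent with increased anxiety.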